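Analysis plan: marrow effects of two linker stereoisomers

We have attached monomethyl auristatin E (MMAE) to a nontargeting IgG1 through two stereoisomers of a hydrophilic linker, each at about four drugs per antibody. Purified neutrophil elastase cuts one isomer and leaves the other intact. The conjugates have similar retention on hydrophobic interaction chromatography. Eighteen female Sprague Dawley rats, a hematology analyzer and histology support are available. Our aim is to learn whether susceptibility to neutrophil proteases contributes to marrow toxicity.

The primary comparison will be between the two conjugates after four weekly doses. Counts taken four to seven days after one dose appear mainly to reflect hydrophobicity and nonspecific uptake, which these isomers should share. Injury from cleavage seems to accumulate, so a one-week study could give a false negative.

1. We will confirm matched nonspecific binding by incubating fluorescently labeled conjugates in plasma for 96 hours at 37 °C and measuring high-molecular-weight species by size-exclusion chromatography.
2. Six rats per group will receive vehicle or one conjugate at 10 mg/kg intravenously on days 1, 8, 15 and 22.
3. Neutrophils and reticulocytes will be counted before dosing on days 8 and 22, and again on day 29. For each cell type, we will report the day 29 difference between conjugates with its confidence interval, using day 22 as support.
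4. We will measure total antibody to verify comparable exposure, along with unconjugated MMAE. Higher free MMAE with the cleavable isomer is an expected consequence of cleavage and will not count as failed matching.
5. All animals will be necropsied on day 29 for grading of myeloid and erythroid cellularity in sternum and femur.

Similar early counts, followed by lower counts and cellularity with the cleavable isomer, will support cumulative injury from cleavage. If day 8 shows nothing, dosing will continue at the same level. A large early difference will trigger a recheck of binding and clearance, and severe depletion with both conjugates will call for a lower dose. Any budget cuts must preserve all four doses.

Evidence for this schedule is thin, and the minimum number of doses is unknown. Comparing our early and late counts will show whether the proposed delay holds for this pair. The design will not identify which protease acts in the animal or where.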